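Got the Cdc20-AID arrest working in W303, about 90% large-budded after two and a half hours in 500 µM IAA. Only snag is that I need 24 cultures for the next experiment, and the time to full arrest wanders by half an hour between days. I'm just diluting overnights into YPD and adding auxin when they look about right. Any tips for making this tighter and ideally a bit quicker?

Standardise how the cells grow before you add auxin. Your arrest is good, and the drift most likely comes from overnights leaving stationary phase with different lags. Inoculate a few very dilute cultures the evening before and use one still below OD600 0.8 in the morning. Dilute to 0.1 in prewarmed YPD, grow at 30 °C, and add IAA at a measured 0.3 every time.

For 24 cultures of one strain, grow and arrest a single batch, then split it just before the treatments. For different strains, match the ODs and stagger the auxin additions by your sampling interval. Use identical flasks no more than a fifth full, one batch of YPD, and single-use aliquots of 500 mM IAA kept dark at −20 °C.

You may get down to about two hours, but hardly less, because cells that have just escaped metaphase need a whole cycle to return. More auxin is unlikely to help. If you need tighter entry, synchronise MATa cells with alpha factor for two hours (about 5 µg/ml for BAR1, 50 ng/ml for bar1), then wash and release into IAA. They should reach metaphase in 60 to 75 minutes, though the day gets longer.

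On a trial run, fix samples every 15 minutes from 90 minutes, sonicate briefly and score large buds with a single DAPI mass to set your standard time.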